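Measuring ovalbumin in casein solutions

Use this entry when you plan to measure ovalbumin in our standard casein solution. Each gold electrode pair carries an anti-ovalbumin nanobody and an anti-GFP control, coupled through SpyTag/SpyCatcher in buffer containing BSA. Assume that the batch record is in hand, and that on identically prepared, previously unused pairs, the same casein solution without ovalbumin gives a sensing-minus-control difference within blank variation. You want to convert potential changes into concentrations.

A hasty subtraction would overstate binding if nontarget proteins raised only the control's potential. Such rises occur despite BSA, escape protein-free blanks, and call for soaking both electrodes overnight at 4 °C in 10 nM lysozyme in 1× PBS. Here, casein alone gives no difference on unused pairs, so proceed normally.

1. Keep the preparation unchanged, so that the batch record applies.
2. Subtract the control's change from the sensing electrode's, since this background adds no measurable difference.
3. Read concentrations from standards in the same casein solution, which matches your samples.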